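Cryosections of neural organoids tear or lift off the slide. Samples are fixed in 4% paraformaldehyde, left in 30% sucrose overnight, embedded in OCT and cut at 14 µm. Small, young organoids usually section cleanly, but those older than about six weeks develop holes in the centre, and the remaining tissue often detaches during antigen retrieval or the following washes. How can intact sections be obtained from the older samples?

The holes most likely reflect a necrotic core, made more fragile by incomplete sucrose infiltration. Check DAPI on a section without retrieval: pyknotic nuclei and debris around the hole indicate necrosis, whereas lacy gaps among healthy nuclei indicate ice damage.

1. Fix older organoids for 2 to 4 hours at 4°C, or overnight if large and your antigens tolerate it.
2. Use 15% sucrose until they sink, then 30% for 48 to 72 hours.
3. Infiltrate with 7.5% gelatin in 10% sucrose for an hour at 37°C, then embed in it, since it supports soft tissue better than OCT. Freeze in isopentane at about −50°C.
4. Cut at 20 µm and around −20°C onto fresh Superfrost Plus slides. Dry for 1 to 2 hours at room temperature, then 30 minutes at 37°C.
5. Post-fix sections in 4% paraformaldehyde for 10 minutes. Skip retrieval where possible, or use citrate at 70 to 80°C for 20 to 30 minutes, since boiling lifts sections. Wash gently with slides lying flat.

For existing blocks, the last two steps should help considerably. If sections still lift, stain 50 to 100 µm vibratome sections free-floating.

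Processing cannot restore a dead core, so section nearer the surface, and consider slicing future organoids from about week five to improve oxygenation.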